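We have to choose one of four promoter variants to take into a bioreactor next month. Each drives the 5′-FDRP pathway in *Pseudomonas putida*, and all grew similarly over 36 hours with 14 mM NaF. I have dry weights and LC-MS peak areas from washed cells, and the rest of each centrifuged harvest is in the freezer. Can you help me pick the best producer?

Ranking those peak areas could reward the variant that retains the most product and reject the one that makes the most. With fluoride, expect 5′-FDRP mainly outside the cells. Good growth can mask membrane damage, and export is also possible. Thaw the supernatants and quantify them with submicromolar standards in matching medium. Rank by the sum of medium, pellet, and any saved wash, using recovery-corrected amounts from equal culture volumes, divided by dry weight. No dependable ratio is known for converting pellet values into totals, so measure each variant's split.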